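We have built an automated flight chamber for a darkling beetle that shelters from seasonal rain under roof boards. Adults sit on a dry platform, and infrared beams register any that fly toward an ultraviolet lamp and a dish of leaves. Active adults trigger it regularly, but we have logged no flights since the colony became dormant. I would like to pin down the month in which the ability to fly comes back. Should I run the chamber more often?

Change the stimulus first, because they may never have lost the ability. Dormant darkling beetles can ignore light and food, just as they can ignore being tossed, and still fly to escape wetness. More runs might only date their renewed interest in your lures.

Replace the platform with an earthen tile in a plastic tray. Pour in water to cover half the tile, leaving a wet island that touches no wall. They now have something to flee and cannot leave on foot.

Use a dormant pilot group to set a fixed cutoff well past the slowest takeoff. Then load about 20 randomly picked adults each month until after arousal, keeping the hour and water level constant. Report how many fly out of those loaded, and tally any in the water separately. Check the beam counts by eye.

Any flight shows that takeoff ability is present, though it says nothing about endurance. This approach is known from just one species, so if yours stay put, try active adults and another escape stimulus. Dissect before blaming muscle loss.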